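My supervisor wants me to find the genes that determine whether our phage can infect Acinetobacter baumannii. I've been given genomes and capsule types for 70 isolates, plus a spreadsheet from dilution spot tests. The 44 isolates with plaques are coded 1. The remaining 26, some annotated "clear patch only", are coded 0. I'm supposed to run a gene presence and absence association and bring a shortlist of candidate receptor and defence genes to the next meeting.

An A. baumannii isolate that shows no plaques may still replicate the phage in broth. Some of my zeros could therefore be hosts, and I might end up mapping plaque formation while calling it infection. Respotting would preserve that error, and OD curves can miss replication too.

So the 26 labels come first. I'll pick an indicator with crisp plaques from the 44 positives. Each doubtful isolate goes 1:100 into 6 ml LB with about 10^4 PFU/ml, in triplicate, shaking at 37°C. I'll run three days with two daily 1:100 transfers, titring each day's filtrate on the indicator. Alongside go a known host, phage without cells, and each isolate without phage.

Only about 1 PFU/ml of input can survive that dilution. Detectable titres far above it, with clean controls, identify hosts. A zero stands if the phage disappears while the known host amplifies it. Late or single-tube positives could be mutants, so I'll repeat those from stock.

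I can't predict how many labels will change. Once I know, I'll run the association separately for plaquing and for replication by either assay.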